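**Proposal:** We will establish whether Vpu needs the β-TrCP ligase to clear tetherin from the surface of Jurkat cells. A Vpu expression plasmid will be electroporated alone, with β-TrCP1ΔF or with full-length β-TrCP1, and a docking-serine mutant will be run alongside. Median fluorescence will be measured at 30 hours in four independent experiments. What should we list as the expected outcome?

**Review:** The design's two perturbations converge on one binding motif. Experiments built this way tend to agree under rival hypotheses, because a site that is missing or covered is unavailable to known and unknown partners alike.

You should therefore expect a weak mutant and inhibition by ΔF, quite possibly with no effect of full-length receptor. But you could see that pattern whether or not Jurkat cells use the ligase for this job. List it as "motif dependence", since anything stronger would promise more than the design delivers.

For the ligase itself I would predict no outcome, as the literature is divided and your cells need checking. Vpu can remain active after siRNA against both paralogs, while double knockout can leave it little better than the mutant, so persistence after knockdown would prove no independence. Add a β-TrCP1/β-TrCP2 knockout with receptor add-back, testing both Vpu forms against a no-Vpu baseline in each line. Then state the alternatives. Continued superiority of wild type in the knockout would support a ligase-independent use of the motif, while loss of that superiority, rescued by add-back, would show that the ligase is needed.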